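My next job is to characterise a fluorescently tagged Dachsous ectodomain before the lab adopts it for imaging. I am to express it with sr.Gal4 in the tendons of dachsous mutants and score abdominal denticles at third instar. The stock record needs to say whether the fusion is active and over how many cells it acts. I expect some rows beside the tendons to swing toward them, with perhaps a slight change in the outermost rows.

Activity is the easy part, because a clear adjacent turn against driver-only mutants will establish it. Distance takes more care. In this skin, rows two cells out shift weakly even when the binding partner is absent, likely through something nonspecific. If I simply took the last altered row, I could give the fusion a two-cell range where it has no Fat to bind. My working answer is one cell, and anything longer has to beat a Fat-lacking control.

1. I need four genotypes: dachsous mutants and fat mutants, each with the driver alone and with the driver plus the fusion. The mutants start from different polarity patterns, so they cannot share a baseline. I will match backgrounds, using siblings where possible.

2. Mutant rows wander, so I will assign distances from cell outlines. Rows 1, 2, 4 and 5 touch tendons, and rows 0 and 6 are two cells away. Row 3 sits between sources, so I will leave it out of the range estimate.

3. I will score coded images, calculating (anterior-pointing − posterior-pointing)/all denticles for each row in each larva, with sideways denticles in the denominator. Five larvae per genotype will get me started, though that could miss a weak relay.

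4. I will confirm that adjacent rows do not clearly repolarise in the fat mutants. Then I will compare row 0 with row 1, and row 6 with row 5.

5. To size any excess, I will first try (dachsous with fusion − dachsous baseline) − (fat with fusion − fat baseline), with a confidence interval across larvae. I am assuming similar, additive nonspecific effects in two different mutants. Only excess in the direction of the intervening row's turn counts, and a clear excess of that kind would make relay plausible.

I will set up all four genotypes together and record the unbroken run of cells that respond clearly more than the control.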